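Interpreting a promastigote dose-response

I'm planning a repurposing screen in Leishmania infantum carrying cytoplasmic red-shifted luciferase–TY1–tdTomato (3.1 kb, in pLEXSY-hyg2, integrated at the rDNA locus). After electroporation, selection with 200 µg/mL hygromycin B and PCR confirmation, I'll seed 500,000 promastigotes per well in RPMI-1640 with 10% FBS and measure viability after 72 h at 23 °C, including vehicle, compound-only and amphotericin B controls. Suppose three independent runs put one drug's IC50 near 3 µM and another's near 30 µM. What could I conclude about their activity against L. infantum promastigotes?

A tenfold gap reproduced in three independent runs is well beyond the roughly twofold scatter typical of such assays. Your controls cover solvent effects, compound interference with the signal and the parasites' response to a known drug.

Could carrying the reporter slow the parasites enough to make them unrepresentative? The rDNA locus is multicopy and a routine integration site, and cytoplasmic luciferase and tdTomato are generally well tolerated. Both drugs also face the same line, with each curve normalised to that line's vehicle wells. Slightly slower growth might nudge the IC50s, but erasing this gap would require a tenfold shift in sensitivity to one drug relative to the other, and nothing here suggests a mechanism for that.

You could conclude that both drugs inhibit L. infantum promastigotes in vitro, and that the first is about ten times more potent, halving the 72 h viability signal at around 3 µM compared with 30 µM for the second.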